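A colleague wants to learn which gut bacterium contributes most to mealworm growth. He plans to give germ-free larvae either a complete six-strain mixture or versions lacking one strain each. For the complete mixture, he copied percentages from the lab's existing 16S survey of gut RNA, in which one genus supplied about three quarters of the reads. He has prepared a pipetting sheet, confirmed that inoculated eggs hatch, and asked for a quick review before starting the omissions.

The complete mixture needs redesigning first, because every omission is judged against it. RNA reads depend on ribosomes per cell as well as cell number, so they may inflate the top genus or pick the wrong one. An oversupplied strain can turn a supportive community harmful. Removing it might then improve growth, making a normally useful member look detrimental. Normal hatching does not exclude this.

He should sequence 16S from the DNA of replicate, bead-beaten gut pools. Dividing each member's mean abundance by the six-member sum gives its share, and more members are needed if the leader ends up far above its surveyed range. He should mix those shares from suspensions matched for viable density.

DNA is imperfect too, and experience across labs is inconsistent. He should therefore test the full mixture against natural-community and germ-free larvae, comparing survival and weight by dish, and culture survivors' guts. Survival below the germ-free level indicates harm and calls first for less of the leader. The omissions can start once the full mixture supports normal growth.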